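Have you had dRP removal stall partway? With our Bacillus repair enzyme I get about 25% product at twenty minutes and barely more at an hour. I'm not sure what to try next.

My first suspicion would be that the enzyme is managing only about one turnover or dying early, since many dRP lyases are slow in vitro. Compare your molar amounts of product and enzyme, then split a stalled reaction four ways. Add fresh enzyme to one part, Pol β to another and buffer to the third, and incubate for twenty minutes. Give the fourth 0.1 M NaOH for ten minutes at 37°C, then neutralise. Do all this before borohydride treatment.

If fresh enzyme restarts it, active enzyme is limiting. Titrate up to a tenfold excess over DNA, and try 30°C with 0.1 mg/ml BSA and 1 mM DTT for stability.

If only Pol β and alkali finish it, the dRP is intact but your enzyme can't use it all. Reanneal with a 1.5-fold excess of template and vary the salt. If your enzyme is B. subtilis LigD, it seems to need the gap left by UDG and APE1 filled before it removes dRP. Try 0.6 mM MnCl2 and 10 µM of the templated dNTP or NTP, without excess EDTA, and count resealed strand as product too.

If neither Pol β nor alkali finishes it, the substrate is probably modified, so make it immediately before use, in HEPES. Also check that the remaining band is really the dRP species, because full-length material in the no-enzyme lane means incomplete UDG or AP endonuclease treatment.

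Run a no-enzyme time course alongside, stopping with fresh borohydride on ice and including a zero point. dRP falls off spontaneously during handling, which could account for much of your 25%. If turnover stays poor, report a single-turnover rate with enzyme in excess.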